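A process can appear impossible when something else is using what it needs. Consider a gel formed at an electrode, where an oxidized mediator links polymer chains together. If mediator is scarce and live bacteria are present, almost nothing sets, probably because the cells consume the oxidant. The polymer itself is sound.

Similarly, a purified oxygenase assayed in cell extract relies on helper proteins from that extract. An overdose can make a good preparation seem inactive, probably because spare enzyme holds helpers in incomplete assemblies. Both negative results invite us to blame a component that works.

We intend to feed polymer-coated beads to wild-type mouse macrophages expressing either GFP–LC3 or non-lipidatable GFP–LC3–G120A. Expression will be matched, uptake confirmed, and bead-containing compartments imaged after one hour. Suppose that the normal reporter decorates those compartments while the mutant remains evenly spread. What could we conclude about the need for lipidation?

This negative would also arise with another consumer present, which could leave too little for the one being watched. Sites on the compartment are the counterpart of the oxidant or helpers, and the macrophage's own lipidated LC3 may monopolize them. A preference would then pass for a requirement. Unlike mediator or enzyme, neither sites nor rival can be adjusted by pipette.

We could say only that G120A was not recruited in cells containing endogenous lipidated LC3. In virus-infected HeLa cells, the mutant can give this very result yet form puncta in ATG5 knockouts. Competition remains a hypothesis, and macrophages need their own test.

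Express each reporter in parental and ATG5-knockout macrophages, checking that chloroquine produces no LC3-II in the knockout. Give every combination its own bead-free baseline. Recruitment of both reporters in knockouts would show that lipidation is dispensable. Recruitment of neither, with bead compartments still forming, would support a requirement.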